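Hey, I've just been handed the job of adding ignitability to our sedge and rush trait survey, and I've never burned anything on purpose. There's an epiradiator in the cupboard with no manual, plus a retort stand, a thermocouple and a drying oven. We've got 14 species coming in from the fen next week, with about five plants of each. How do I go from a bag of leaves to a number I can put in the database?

The number you want is time to ignition: the seconds between placing a sample and seeing the first flame. Hold it on mesh above the disc, because fine, dry leaves can flame on contact, leaving no delay to compare.

Keep each plant's leaves separate, dry them at 60 °C for 48 hours, and store them sealed with silica gel. Cut them into 2 cm lengths and weigh out three 0.2 g portions per plant. If your database specifies fresh material, test on arrival and dry a subsample for moisture content.

Get the heater electrically checked and a risk assessment signed off. Clamp it face up in a fume hood cleared of solvents, with long forceps, eye protection, heatproof gloves and an extinguisher handy. Fix 2 mm steel mesh about 1 cm above the disc. Warm it for 20 to 30 minutes, aiming for a steady 370 to 400 °C at the empty mesh. Drop on a portion, film it and count frames to the first flame, which may take only a few seconds. Stop at 60 s, recording failures as non-ignitions, and clear the ash and let the temperature recover between runs.

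These settings suit grasses, so practise on thin and thick spare leaves this week. If ignition isn't clearly slower than placement, raise the mesh or reduce the power. If samples only smoulder, lower it or fix a small pilot flame about 4 cm above the disc. Then keep that setup throughout.

Run species in random order. Enter each plant's median time and the proportion that ignited, along with disc and mesh temperatures, sample height, mass, drying treatment and any pilot flame.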